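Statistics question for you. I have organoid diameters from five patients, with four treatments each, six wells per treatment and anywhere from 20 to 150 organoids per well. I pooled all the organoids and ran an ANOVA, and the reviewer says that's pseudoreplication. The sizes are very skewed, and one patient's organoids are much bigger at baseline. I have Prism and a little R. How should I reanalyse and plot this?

The reviewer is right: organoids within a well aren't independent, and your biological n is five patients. You can fix this in Prism.

Log-transform every diameter, average within each well, then average the six wells to get one value per patient per treatment. Logs reduce the skew and make comparisons proportional. Enter these as five rows by four columns and run a repeated-measures one-way ANOVA with the Geisser-Greenhouse correction, followed by Dunnett's test against control. Matching by patient handles the large baseline, so keep that patient in. Back-transform the differences and report fold changes with 95% confidence intervals.

In R, the alternative is to load lmerTest and fit lmer(log(diameter) ~ treatment + (1|patient) + (1|patient:treatment) + (1|well_id)), giving every well a unique ID. Keep the patient:treatment term, or you risk pseudoreplication again. With your balanced design, the conclusions should be similar.

Draw a SuperPlot on a log axis, with wells as faint dots coloured by patient and patient means as large symbols joined across treatments. Add a panel of fold changes from control.

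Expect larger p-values, and emphasise effect size and consistency across patients. Check organoid counts too, because a treatment that kills small organoids can increase the average diameter.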